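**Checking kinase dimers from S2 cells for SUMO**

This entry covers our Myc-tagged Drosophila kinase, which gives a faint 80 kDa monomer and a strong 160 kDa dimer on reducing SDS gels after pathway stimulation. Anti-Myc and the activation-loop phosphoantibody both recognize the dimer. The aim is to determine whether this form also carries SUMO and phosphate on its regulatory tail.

1. Immunoprecipitate with NEM and phosphatase inhibitors to retain the modifications, and portion the beads equally.
2. Process one portion normally for reference. Do not score negatives from it, because an intact dimer can shield SUMO and phosphosites while other antibodies bind.
3. **Release monomers by extended incubation in reducing 2× SDS loading buffer.** This is the step that uncovers epitopes. Conditions are not validated, so begin with 5, 15, 30 and 60 minutes at 95°C, using less heat for longer if the kinase degrades or aggregates.
4. Use anti-Myc to find the mildest nearly complete conversion. Require a gain at 80 kDa, since protein loss also removes dimer.
5. Probe treated and reference lanes together for Myc, SUMO and tail phosphate. Expect singly SUMOylated kinase at 95–100 kDa. Masking rests on little evidence, so check that signal emerges with treatment. Purify the dimer first if modified monomer is already plentiful.
6. Include a SUMO protease digest to establish specificity, and positive controls so that empty lanes can be interpreted.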